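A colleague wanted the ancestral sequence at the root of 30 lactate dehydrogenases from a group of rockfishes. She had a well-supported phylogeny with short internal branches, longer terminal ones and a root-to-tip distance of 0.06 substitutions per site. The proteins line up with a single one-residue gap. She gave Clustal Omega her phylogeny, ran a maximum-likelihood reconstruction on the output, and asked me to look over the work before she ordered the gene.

Protein families accumulate substitutions, insertions and deletions as they diverge, and eventually gap placement becomes ambiguous. In star-like, indel-rich families at around one substitution per site from root to tip, giving Clustal Omega or PAGAN the correct guide tree can worsen the root ancestor, and MAFFT L-INS-i is the better choice. Her distance is only 0.06, however, and there is just one gap. Aligners should give practically the same columns whichever tree guides them. Her procedure is sound, and I told her to go ahead with the order.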